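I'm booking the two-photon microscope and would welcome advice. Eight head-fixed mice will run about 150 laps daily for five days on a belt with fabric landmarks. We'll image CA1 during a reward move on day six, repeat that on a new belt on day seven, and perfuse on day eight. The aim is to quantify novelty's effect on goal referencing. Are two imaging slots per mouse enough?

Your calendar ends while the last condition is still both new and second in line. A passing reaction and a lasting consequence of earlier learning look alike at that moment, and only a later measurement can distinguish them.

If day seven brings more reward-following fields, you'll be inclined to credit novelty, and perfusion will remove your chance to find out. CA1 can favour goal coordinates on a second tactile belt and go on doing so when that belt is equally familiar. I wouldn't assume that yours will. Few animals underlie that finding, and labs using virtual reality can see spatial coding hold up well. Nobody knows why they differ, so allow time to check.

Book three slots. Keep day six ahead of any contact with the second belt, and counterbalance which belt is used first. After day seven, continue fixed-reward training until the second belt has also had about 750 laps, then image another move, around day twelve. Each slot needs about 100 laps before a half-belt move and 100 after.

Reserve matching slots for controls that stay on their first belt, as three reward moves might themselves alter coding. Against those controls, a fall toward baseline would support novelty and a sustained bias would support history. Postpone perfusion until that third recording is complete.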